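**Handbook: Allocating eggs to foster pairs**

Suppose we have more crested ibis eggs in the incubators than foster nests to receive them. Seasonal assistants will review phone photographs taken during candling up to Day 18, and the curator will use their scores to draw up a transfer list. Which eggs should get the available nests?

A list based only on vessels and blood rings risks giving nests to dead eggs and excluding living ones, because it ignores a strong cue.

1. Score the air-cell edge from the blunt end. Sharpness favors life, while blurring favors death or infertility.
2. Check age, because the edge only sharpens over Days 7–12.
3. Record vessels and the sharp-end shadow too. A distinctly edged, uniformly dark shadow supports life.
4. Recandle before rejecting eggs, since roughly one novice call in five or six is wrong.
5. Allocate nests first to eggs with sharp edges and supporting cues.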